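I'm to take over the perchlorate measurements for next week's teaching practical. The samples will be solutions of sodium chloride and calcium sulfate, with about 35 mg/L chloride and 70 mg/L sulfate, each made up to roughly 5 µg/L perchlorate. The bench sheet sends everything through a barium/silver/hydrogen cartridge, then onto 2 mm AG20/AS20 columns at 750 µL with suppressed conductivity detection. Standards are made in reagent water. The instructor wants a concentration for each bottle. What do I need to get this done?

Normally I would read peak areas off a reagent-water calibration, and the flaw in that is its assumption that perchlorate responds equally in samples and standards. In untreated drinking water on this column, at 700–1000 µL, areas can run 30–45% low near 1 µg/L and 10–20% low near 5 µg/L. Labs get different results on this, so with untreated water I would check spike recovery on our own instrument.

These solutions, though, will pass through the cartridge before injection. For chloride and sulfate solutions cleaned that way, recovery at 5 µg/L is nearly complete. A shortfall of about 15% remains near 1 µg/L, but my bottles are well above that. The ordinary calibration is right for this job, and the bench sheet can stay as it is.

1. I'll prepare reagent-water standards covering 1.5–15 µg/L, which puts the samples comfortably inside the range.
2. I'll take a new cartridge for each solution and rinse it upside down with 15 mL of water. The recipe already supplies a known amount of calcium, so I don't need the calcium chloride that goes into samples of unknown composition.
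3. I'll load each cartridge vertically at no more than 2 mL/min, discard the first 6 mL and collect what follows. The routine blank and standard get the same handling.
4. I'll run 35 mmol/L KOH at 0.25 mL/min and 30 °C, with the suppressor at 22 mA, injecting 750 µL and allowing 30 minutes per run.
5. As always, if resolution drops below 1.3, I'll treat more of the original solution with a fresh cartridge.
6. I'll fit area against concentration and calculate each result as (sample area − intercept) / slope.

Those concentrations go to the instructor as they stand, with no correction and no added recovery experiment.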